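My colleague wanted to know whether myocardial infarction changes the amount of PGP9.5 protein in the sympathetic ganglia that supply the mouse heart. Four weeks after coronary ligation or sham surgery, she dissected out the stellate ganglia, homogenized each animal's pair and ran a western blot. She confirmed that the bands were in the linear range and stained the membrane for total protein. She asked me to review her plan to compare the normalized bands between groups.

Blotting a homogenate is the usual way to measure PGP9.5, and its flaw is that the band pools every cell that makes the protein. This matters in the ventricle, where cardiomyocytes express PGP9.5, also called UCHL1. On limited mouse evidence, they supply roughly three quarters of it in health and account for its rise after infarction. A ventricular band therefore cannot measure innervation, even in sham animals.

Her lysates, however, came from stellate ganglia. These lie outside the heart and contain no cardiomyocytes, so heart muscle contributes nothing to her signal. She is also asking about protein abundance, which is what a blot measures.

I told her to go ahead as planned. She should subtract the background, divide each band by its lane's total protein, and express each value relative to the sham mean. She can then compare the groups with each mouse as one replicate and report the change in ganglionic PGP9.5 with a confidence interval. Her question needs no additional experiment.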